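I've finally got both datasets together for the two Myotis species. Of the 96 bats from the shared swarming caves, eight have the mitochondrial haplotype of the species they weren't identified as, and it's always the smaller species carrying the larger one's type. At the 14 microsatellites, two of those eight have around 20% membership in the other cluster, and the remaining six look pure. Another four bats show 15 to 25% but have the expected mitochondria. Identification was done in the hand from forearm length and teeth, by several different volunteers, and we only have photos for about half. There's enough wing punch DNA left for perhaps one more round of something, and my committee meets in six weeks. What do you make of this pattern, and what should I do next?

My best bet is past mitochondrial introgression from the larger species into the smaller, with recent hybridisation still unproven. Repeated backcrossing through females leaves foreign mitochondria in an otherwise ordinary nuclear background, which fits your six pure-looking bats and the consistent direction.

That assumes those six cluster with the smaller species. If they cluster with the larger, they were probably just misidentified. The six bats at 15 to 25% could be backcrosses, including the four with expected mitochondria, but all six could also be pure. Recurrent mutation gives separate species alleles of the same length, and across only 14 microsatellites, chance sharing can resemble mixed ancestry.

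I would save the DNA until you have done the first three steps.

1. This week, compare nuclear assignment, haplotype and field identification for all twelve bats. Check measurements and available photos, and look for clustering by volunteer or plate, which would suggest identification or handling errors.
2. Check the intermediate bats for missing data, null alleles and dependence on a single locus. Run STRUCTURE without species labels and with credible intervals, adding reference genotypes from elsewhere if comparable ones exist. Repeat without the references and on subsets of bats, and distrust calls that change. If you also use NewHybrids, treat calls that it alone makes as unresolved.
3. Simulate parentals, F1s and backcrosses in HybridLab or adegenet and analyse them identically. If about 6% of pure simulated bats reach 15%, your six intermediates are no more than expected by chance.
4. If you have mitochondrial sequences, build a haplotype network. Distinct variants confined to the smaller species suggest old transfer, whereas identical local haplotypes are compatible with either timescale.
5. Spend the remaining DNA on more nuclear markers, using an existing diagnostic SNP panel or ddRAD if quantity allows. Include the twelve plus 10 to 15 clear examples of each species. Ask about input and turnaround now, and reserve a little to check suspected swaps.

The SNPs may take longer than six weeks, but the reanalysis is enough for your committee. If the identifications hold, present one-way mitochondrial discordance, no evident F1s and six unresolved bats alongside the number of false calls expected, with the SNP run as the test of whether any are backcrosses.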